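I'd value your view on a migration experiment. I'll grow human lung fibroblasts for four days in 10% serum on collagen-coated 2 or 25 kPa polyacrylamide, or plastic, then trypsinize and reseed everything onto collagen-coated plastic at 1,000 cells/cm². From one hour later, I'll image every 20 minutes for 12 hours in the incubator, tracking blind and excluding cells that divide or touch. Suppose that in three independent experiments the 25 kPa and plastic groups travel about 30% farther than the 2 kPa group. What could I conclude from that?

I start from the fact that trypsinizing and replating is a routine built around cells on plastic. It assumes that the surface rinses clean, that cells release evenly, and that they recover at similar rates. Polyacrylamide holds serum-containing medium, which could slow trypsin and make the harvest harsher or more selective. However, both gels share that property, and the 25 kPa cells behave like those from plastic. A harvesting artefact would have to be large and specific to the soft gel, which seems unlikely for firmly adherent fibroblasts that trypsin normally releases well.

Next I wonder about recovery, because cells from 2 kPa may spread more slowly, and imaging begins after only an hour. At equal cruising speed, they would need to lose nearly three of the twelve hours to produce this gap. Fibroblasts usually attach and spread on collagen within an hour or two, so an extra delay that long is more than I would expect, although a shorter one could contribute. Comparing speeds over the last six hours of the existing tracks would show how much.

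Tracking itself relies on sparse cells moving over the same surface, and this design provides both, so current stiffness and crowding cannot explain the difference.

I would conclude that four days on a stiff substrate leaves these fibroblasts more motile than four days on a soft one, and that the difference survives replating, averaging about 30% over the following half day. That supports a short-term mechanical memory in isolated, non-dividing cells, with little further effect above 25 kPa. It does not yet establish the mechanism, longer persistence or directed migration.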